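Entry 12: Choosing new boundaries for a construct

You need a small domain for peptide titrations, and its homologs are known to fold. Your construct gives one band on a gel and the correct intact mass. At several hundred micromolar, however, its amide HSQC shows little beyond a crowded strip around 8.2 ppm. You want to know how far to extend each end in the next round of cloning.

Before cloning anything, rerun the spectrum at roughly 20 μM with many more scans, raising CHAPS gradually to around 10 mM. Aggregation can broaden a folded core beyond detection, leaving a strip that mimics disorder, and neither gels nor intact mass normally reveal it. Keep the construct if numerous outlying peaks appear. Revisit its ends if a nearly full set of sharp peaks remains clustered. Detergent could mask peptide binding, so also titrate without it, observing shifts and intensity losses in ¹⁵N-labeled peptide as you add unlabeled domain.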